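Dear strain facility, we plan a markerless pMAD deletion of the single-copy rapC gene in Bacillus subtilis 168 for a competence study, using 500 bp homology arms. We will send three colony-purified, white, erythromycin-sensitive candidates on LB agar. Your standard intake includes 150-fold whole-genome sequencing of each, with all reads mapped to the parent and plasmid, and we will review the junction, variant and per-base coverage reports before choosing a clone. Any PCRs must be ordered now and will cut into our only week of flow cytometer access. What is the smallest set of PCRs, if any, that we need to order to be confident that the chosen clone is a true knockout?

White, erythromycin-sensitive colonies tell us that pMAD has probably gone, but the second crossover can restore the wild type as easily as leave the deletion. We are therefore trusting sequencing to do everything that flanking and internal PCRs would normally do, so let's ask how a clone could pass it while still carrying rapC.

The strongest case is a correct deletion junction with an intact copy surviving elsewhere, through a duplication or a retained plasmid. But reads from that copy would still map to rapC in the parent reference, wherever it sat, and at 150-fold depth we could hardly mistake them for an empty interval. Retained backbone would appear against the plasmid reference. Even a few percent of wild-type cells should leave reads across the gene, and colony purification already makes such a mixture unlikely.

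Could the mapping mislead us? Strain 168 has several rap paralogues, but they are divergent enough at the nucleotide level that stray alignments would not mimic continuous rapC coverage. Short reads may not span a whole 500 bp arm, yet they needn't, because the new junction, normal depth across both arms and the absence of unexpected junctions together establish the structure. The same reports show the exact boundary relative to neighbouring phrC and any secondary mutations in competence genes, which a band on a gel would not.

That leaves the chance that all three candidates are revertants, about one in eight if both resolutions are equally likely. Prescreening could spare us that delay, but sequencing would identify revertants plainly, so it would add no confidence in the clone we eventually choose and would certainly cost cytometer time.

We should order no PCRs. Send the three candidates and, in the planned review, choose one with the designed junction, no coverage over the deleted interval, no plasmid backbone and no concerning variants. We can be very confident that such a clone is a true knockout.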